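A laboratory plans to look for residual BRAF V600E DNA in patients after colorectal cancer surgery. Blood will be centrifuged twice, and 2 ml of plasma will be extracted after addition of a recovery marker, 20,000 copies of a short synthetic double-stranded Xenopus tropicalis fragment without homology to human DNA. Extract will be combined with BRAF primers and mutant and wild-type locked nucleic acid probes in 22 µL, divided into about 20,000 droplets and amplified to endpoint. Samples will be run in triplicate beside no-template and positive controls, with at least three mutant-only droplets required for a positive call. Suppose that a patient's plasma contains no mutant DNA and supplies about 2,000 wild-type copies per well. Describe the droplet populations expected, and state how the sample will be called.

Droplet digital PCR distributes templates at random, and a droplet becomes fluorescent only when the primers amplify a sequence that a probe recognises. With 2,000 wild-type copies in 20,000 droplets, the mean occupancy is 0.1, so about 9.5% of droplets contain BRAF template.

The frog fragment sounds abundant, but even if all of it entered one well, it would average only one short molecule per droplet. It has no sites for the BRAF primers or probes, so it will neither generate signal nor consume reagents, and its mass is far too small to inhibit amplification.

Each well should therefore show two populations: roughly 1,900 wild-type-only droplets and 18,100 double-negative droplets, the latter including those that hold only frog DNA. There should be no mutant-only or double-positive cluster. An occasional stray droplet may occur, but should fall short of the three required.

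Provided that the controls behave as expected, the sample will be called negative, meaning that BRAF V600E was not detected among about 6,000 copies examined across the three wells.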